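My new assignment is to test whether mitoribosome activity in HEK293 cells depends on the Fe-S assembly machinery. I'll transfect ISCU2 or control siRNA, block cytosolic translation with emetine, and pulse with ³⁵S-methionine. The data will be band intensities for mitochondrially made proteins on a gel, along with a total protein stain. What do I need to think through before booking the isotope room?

ISCU2 knockdown and mitoribosomes together remind me of a problem with ⁵⁵Fe pull-downs. The depleted cells accumulate iron, and the recovered counts may increase even though the ribosome has real clusters. Labs don't all find this, so in that assay I would compare lysate and resin counts with and without knockdown.

But my label is ³⁵S-methionine, and I'm measuring newly made protein. Accumulated iron isn't radioactive here, so it can't add signal to my bands, whether it aggregates or sticks to ribosomes. Core knockdown works for this readout, and I have no reason to add iron counting or deplete the ligating subunits.

It also fits the question. I'm asking about dependence on Fe-S assembly in general, so I don't need to single out the ribosome's own clusters.

I'll confirm ISCU2 depletion by blot, give both sets of cultures the same pulse, and normalize the bands to total protein. If labeling is consistently weaker after knockdown, I'll conclude that mitochondrial translation needs Fe-S assembly. I'm booking the room for the experiment as planned.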